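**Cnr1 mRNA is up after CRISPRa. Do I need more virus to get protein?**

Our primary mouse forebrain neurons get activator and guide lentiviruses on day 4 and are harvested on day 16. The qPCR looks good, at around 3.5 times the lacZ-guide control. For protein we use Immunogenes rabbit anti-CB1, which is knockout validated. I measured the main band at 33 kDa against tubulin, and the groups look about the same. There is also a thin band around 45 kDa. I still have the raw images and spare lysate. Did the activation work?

**Accepted answer:** It may well have worked. Measure that thin band before adding virus.

When Cnr1 is activated in mouse neurons, this antibody tends to show the gain at ~45 kDa, typically two to five times control. The main ~33 kDa band stays roughly where it was. Knockout validation can't warn you about this, because it only tests what happens when the gene is removed. Not every lab gets the same pattern, so treat it as a prediction to test on your samples.

Here is what I would do.

1. Write down now that ~45 kDa is your primary measurement. Since you have already seen these images, plan to confirm the answer in new cultures.
2. Run twofold dilutions of your spare lysate and find where signal scales with load for each band and for tubulin. You may need a long exposure for the upper band and a short one for the lower. This also tells you whether saturation is flattening your main band.
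3. Box the bands individually and subtract background. For each, calculate fold change = (band/tubulin in the sample) ÷ (mean of that band/tubulin in lacZ controls). Put both results in the figure.
4. See whether the upper band moves in the same direction as the mRNA. Don't require it to match your 3.5-fold value.
5. Back it up with a different antibody, such as Cayman's anti-CB1, or by recording agonist-induced suppression of synaptic transmission.

Avoid drawing one big box around both bands. The total changes by 1 + f(F − 1), where f is the responding band's share in controls and F is its fold change. If its share were 15% and it tripled, you would get just 1.3-fold, which is easily lost in blot noise.

Finally, label the bands by size. Their identities aren't settled, so calling the lower one "immature" or "nonspecific" would need further experiments.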